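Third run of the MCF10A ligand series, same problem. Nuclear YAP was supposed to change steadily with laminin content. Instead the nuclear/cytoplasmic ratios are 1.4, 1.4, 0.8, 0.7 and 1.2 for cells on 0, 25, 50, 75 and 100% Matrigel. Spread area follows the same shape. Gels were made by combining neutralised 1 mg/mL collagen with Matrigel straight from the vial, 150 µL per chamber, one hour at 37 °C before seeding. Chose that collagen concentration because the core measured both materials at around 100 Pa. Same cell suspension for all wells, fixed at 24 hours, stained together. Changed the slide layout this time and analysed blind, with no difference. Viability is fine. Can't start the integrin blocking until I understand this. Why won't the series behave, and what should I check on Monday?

Your middle gels are probably softer. Mixing dilutes both networks, and stiffness falls steeply with concentration, so two 100 Pa materials needn't make a 100 Pa blend. The collagen network can hold up at 25% Matrigel, but at 75%, collagen is only 0.25 mg/mL and barely gels. Matrigel may also disrupt connections between fibrils. Lower YAP and spreading both fit.

On Monday, ask the core to measure all five mixtures in triplicate, using your Matrigel lot, after an hour at 37 °C, looking for a dip at 50 and 75%. If stiffness is flat, check pH and use confocal reflection and laminin staining to look for sparse fibrils, patchy surfaces or sunken cells.

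To fix it, hold final collagen constant using concentrated stock, add increasing purified laminin, and remeasure. For integrin blocking, I'd prefer polyacrylamide of fixed stiffness, starting around 1 kPa, coated with your collagen/laminin ratios.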